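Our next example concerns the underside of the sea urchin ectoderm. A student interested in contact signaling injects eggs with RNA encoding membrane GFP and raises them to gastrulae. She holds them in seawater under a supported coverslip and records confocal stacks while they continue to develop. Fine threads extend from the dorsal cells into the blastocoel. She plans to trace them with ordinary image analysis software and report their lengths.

Should she change her preparation? Recall when these threads, the cytonemes, go missing. Routine formaldehyde and cold methanol fail to preserve them, and an Ephrin stain then loses most of its signal while still marking the correct tissue. That is why we fix for 20 minutes in formaldehyde with PIPES, EGTA and magnesium, or PEM, when locating that ligand with antibodies.

But her embryos are still developing on the microscope. They have never met a fixative, so that loss cannot have occurred, and she should measure them just as she planned.

She calibrates the voxel dimensions, finds the basal surface, and follows each thread from base to tip in three dimensions. She flags any that leave the stack, keeps illumination low, and acquires quickly enough that movement does not smear the tips. She then summarizes lengths by embryo, since threads from one animal are not independent samples. The result describes the lengths of the visible projections in living tissue, which is exactly what she set out to report.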